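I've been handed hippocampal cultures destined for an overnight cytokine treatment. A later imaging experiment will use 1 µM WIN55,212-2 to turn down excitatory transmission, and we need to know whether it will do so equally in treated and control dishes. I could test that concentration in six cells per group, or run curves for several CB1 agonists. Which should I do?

A single strong stimulus makes me pause, since full output can hide a depleted system. Yeast with defective peroxisomal transport, for instance, still deliver cargo normally while the carrier Pex7 is abundant. WIN can similarly keep its whole curve, EC50 and all, when CB1 scarcely supports endocannabinoid signaling, probably thanks to spare receptors. That isn't found by every lab, and any claim of intact receptors would need checking with 2-AG and THC.

Our question, though, is only whether WIN suppresses transmission. A hidden defect that leaves its effect unchanged can't alter that answer, and one that reduces it will show up directly.

I'll take the first option, applying 1 µM at the imaging experiment's stimulation rate. I'll compare percentage inhibition between groups and report it as WIN's effect.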